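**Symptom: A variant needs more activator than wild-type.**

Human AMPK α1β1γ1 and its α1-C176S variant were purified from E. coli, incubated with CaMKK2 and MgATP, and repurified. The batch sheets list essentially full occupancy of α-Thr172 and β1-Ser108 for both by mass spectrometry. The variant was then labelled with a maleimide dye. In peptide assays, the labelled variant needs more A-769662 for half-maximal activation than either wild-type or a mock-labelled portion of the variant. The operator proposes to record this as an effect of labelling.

**Assessment:** That reading is sound.

A weak drug response can be wrongly blamed on a label when C176S is used straight from bacteria. In that state it lacks the Ser108 phosphate that wild-type adds to itself during expression, and that phosphate stabilises the drug pocket. These proteins, however, went through CaMKK2 treatment and have matching occupancy at both sites. The cause of that confusion is absent, and no further kinase or phosphatase step is needed.

**Action:** Handle it as ordinary label interference.

1. Remove free dye by desalting, and process the mock-labelled sample alongside.
2. Measure protein concentration, correcting for dye absorbance, and calculate the number of dyes per complex.
3. Repeat the titrations at equal enzyme, ATP and solvent concentrations.
4. Fit both curves and report the shift as EC50 of the labelled sample divided by EC50 of the mock-labelled sample, with its uncertainty.
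5. If the shift is too large for the intended use, reduce the dye excess or try another dye or attachment site.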